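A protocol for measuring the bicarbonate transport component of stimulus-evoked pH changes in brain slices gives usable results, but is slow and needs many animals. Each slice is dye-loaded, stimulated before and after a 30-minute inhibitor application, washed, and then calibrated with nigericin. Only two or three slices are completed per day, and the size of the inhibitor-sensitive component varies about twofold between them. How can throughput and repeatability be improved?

Stop calibrating every slice. Use a ratiometric dye such as BCECF, calibrate a few slices per batch with nigericin, and apply that curve throughout. This also limits nigericin carryover in tubing, a possible source of variability, so replace the lines and calibrate separately.

Load slices in staggered batches, keep washout for a subset, and shorten the inhibitor application if a time course shows an earlier plateau. Hemisecting slices and running two chambers gives more data per animal.

For repeatability, match stimulation by field response, fix temperature, flow and imaging depth, and express inhibition as a fraction of each slice's baseline response. Interleave vehicle controls to correct for rundown. Twofold variation is unsurprising for a difference between two small signals, so average three trials per condition and analyse by animal. If the inhibitor is S0859, check that its effect persists with GABA-A receptors blocked throughout, since it may inhibit them too and so alter the evoked pH change.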